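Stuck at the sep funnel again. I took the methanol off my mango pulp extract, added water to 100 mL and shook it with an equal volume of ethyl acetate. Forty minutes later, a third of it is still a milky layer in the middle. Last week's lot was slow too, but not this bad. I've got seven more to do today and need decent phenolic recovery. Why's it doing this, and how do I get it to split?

Most likely mango pectin and fine pulp particles are stabilising an emulsion, and salt plus a spin is the quickest cure. Set aside the clear layers, add about 20 g of NaCl per 100 mL to the milky portion, swirl to dissolve, and centrifuge at around 3,000 g for five to ten minutes. Use capped polypropylene or suitable glass tubes, since ethyl acetate attacks polystyrene. Without a centrifuge, give the salt fifteen minutes, then pull the emulsion through a Celite pad. Rinse the pad or any interfacial gel with fresh ethyl acetate to recover trapped phenolics.

Riper fruit has more soluble pectin, which could explain why this lot is worse. The other likely contributor is leftover methanol, which makes the phases more miscible. A slimy or stringy interface points to pectin, while layer volumes far from what you added suggest methanol. If in doubt, give the others another ten minutes on the evaporator at 35 to 40 °C.

For the remaining seven, spin the aqueous extract clear first, adjust to pH 2 to 3 so the phenolic acids transfer, and dissolve the salt before adding solvent. Extract three times with 50 mL of ethyl acetate, using about twenty gentle inversions each time and venting regularly. Try one before committing the rest.

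If that one still emulsifies, mix 1 mL of the next extract with 4 mL of ethanol. A gelatinous precipitate supports pectin, in which case concentrate the extracts to about 20 mL, add four volumes of ethanol and chill for thirty minutes. Spin, wash the pellets with 80% ethanol, and evaporate the ethanol from the combined liquids before partitioning.

Salt and pH change recovery, so treat all eight alike, repeating the first if you are comparing them. Keep the aqueous layers until you have analysed them, too, because mangiferin and other polar glycosides extract incompletely into ethyl acetate. If those matter, a C18 cartridge is the better method and avoids the funnel altogether.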